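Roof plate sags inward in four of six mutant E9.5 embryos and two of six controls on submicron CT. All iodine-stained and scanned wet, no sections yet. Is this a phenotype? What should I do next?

You can't call it a phenotype yet. Four of six versus two of six is well within chance (Fisher's exact p is about 0.57), and sagging in controls points to preparation or scanning. The roof plate is very thin at E9.5, especially over the hindbrain, and readily collapses with shrinkage or handling. Radiant heat during a submicron scan may add to this. The mutants could still be more fragile.

I'd proceed in this order:

1. Rescore the scans blind, measuring sag relative to neural tube width at matched levels. Check whether it follows somite count, litter, staining batch or damage better than genotype.
2. Photograph the next litters fresh in buffer, after fixation, after staining and after scanning. This is the most direct test, because it shows when the sag appears.
3. Process littermates together in buffered iodine for the shortest time that works, keeping them submerged and using a wide-bore pipette. If sag develops during scanning, try a few layers of reflective Mylar around the tube to reduce heating.
4. Section a few scanned embryos of each genotype, looking for tears or altered thickness. Sections will inherit any collapse, so sag there isn't independent confirmation.

If fresh mutants sag and somite-matched controls don't, confirm it across at least three litters and examine roof plate markers such as Lmx1a or Wnt1. If it appears only after processing or scanning, compare shape by confocal or light-sheet imaging of gently fixed whole mounts instead.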